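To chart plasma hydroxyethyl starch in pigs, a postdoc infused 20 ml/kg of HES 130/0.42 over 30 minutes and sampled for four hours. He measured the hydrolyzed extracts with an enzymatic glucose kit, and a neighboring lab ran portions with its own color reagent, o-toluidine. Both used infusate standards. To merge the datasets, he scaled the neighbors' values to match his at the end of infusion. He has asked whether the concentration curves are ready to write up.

The scaling must be undone. It assumes that the earliest sample still resembles the infusate, yet cleavage and elimination have been working for half an hour by then. Most of the increase in degree of substitution (DS) has already occurred. The kit misses substituted glucose while o-toluidine detects it, so the neighbors' values should be some 15–30% higher both initially and at four hours. Forcing agreement transfers the kit's error to the better measurement.

He should plot the unscaled o-toluidine concentrations, peak included. To find out whether the labs really differ in technique, he should add infusate to ice-cold blank plasma, process it at once, and have both assay the hydrolysate. Agreement there, together with a gap in the infused animals, points to altered starch.

He can then estimate DS as one minus the ratio of unsubstituted to total glucose, using values not yet converted to HES. The jump from infusate to first sample deserves its own test, apart from any subsequent drift. The expected gap has a slim evidence base and should not serve as a correction factor.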